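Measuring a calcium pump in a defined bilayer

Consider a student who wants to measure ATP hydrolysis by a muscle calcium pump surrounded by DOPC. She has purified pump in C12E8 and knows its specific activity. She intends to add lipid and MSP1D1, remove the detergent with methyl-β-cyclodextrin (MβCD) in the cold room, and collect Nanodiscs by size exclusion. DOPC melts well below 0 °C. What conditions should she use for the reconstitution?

The usual approach is to stay cold provided the lipid is fluid, but fluidity does not ensure good assembly. With these reagents, cooling yields fewer, less uniform empty discs. Whether pump-loaded discs suffer too is unknown.

She should equilibrate 100 µl portions at 4, 20 and 30 °C, add MβCD equimolar to detergent, and incubate for 10 minutes. She then compares the height and width of the size-exclusion peaks, and resolubilised activity against her starting value. If cooler assembly matches, or warmth harms the pump, she takes the coolest adequate temperature. Otherwise, she uses 30 °C.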